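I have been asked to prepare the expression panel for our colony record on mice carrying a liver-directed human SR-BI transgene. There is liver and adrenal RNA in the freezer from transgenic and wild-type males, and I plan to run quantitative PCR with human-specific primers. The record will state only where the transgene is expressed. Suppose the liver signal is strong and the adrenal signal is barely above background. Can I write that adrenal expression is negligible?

The adrenal result makes me pause, because it is easy to stretch. Males with liver-directed SR-BI overexpression have nearly lipid-free adrenals at rest and make too little corticosterone during sepsis, even though the gland hardly expresses the transgene. A faint PCR signal would mislead me if I used it to call the adrenals normal, or to blame excess sepsis deaths on innate immunity. That sort of argument would need hormone measurements, with steroid and vehicle groups in each genotype.

But this record says only where the transcript is found, and quantitative PCR measures exactly that. Nothing in it depends on how well the gland works.

So the ordinary assay will do. I'll include no-template and no-reverse-transcriptase controls, use wild-type tissue to confirm that the primers ignore mouse SR-BI, and check that reference genes amplify properly from the adrenal samples. If the normalized signals come out as supposed, I'll write, "The transgene is strongly expressed in liver, with negligible expression in adrenal tissue," and file the panel.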